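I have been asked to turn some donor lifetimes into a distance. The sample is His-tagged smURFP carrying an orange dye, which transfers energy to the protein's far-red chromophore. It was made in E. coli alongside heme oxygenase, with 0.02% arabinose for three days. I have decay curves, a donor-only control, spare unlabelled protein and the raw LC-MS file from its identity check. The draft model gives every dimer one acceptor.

My distance depends on that acceptor count, and the count depends on induction. At this arabinose level I should expect only about a fifth of chains to carry biliverdin, probably because its supply lags behind translation. Most dimers would then have no acceptor. Their unquenched donors would lower the average transfer efficiency and make my distance too long.

So I will open the LC-MS file first and confirm that it is a denaturing, intact-protein run. I will sum over the elution of both forms, deconvolute, and find the apo peak and the holo peak about 583 Da above it. If they ionize similarly, occupancy is f = holo/(apo + holo). My expectation rests on little evidence, so this number takes precedence.

If f is low, I will request a culture at 0.002% arabinose, which should load most chains. I can top that material up with tenfold molar excess biliverdin, repurify on nickel and remeasure before labelling. The model must then allow two acceptors, since any f above 0.5 requires doubly loaded dimers.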